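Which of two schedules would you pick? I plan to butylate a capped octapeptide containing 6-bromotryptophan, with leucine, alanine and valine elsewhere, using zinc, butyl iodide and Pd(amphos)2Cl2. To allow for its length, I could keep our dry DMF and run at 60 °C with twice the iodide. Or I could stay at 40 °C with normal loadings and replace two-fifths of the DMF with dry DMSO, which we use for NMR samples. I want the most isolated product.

Long, nonpolar chains tend to pack together, so I'd ask how much of yours will actually be in solution. Pushing a reaction harder is an unreliable answer to a shortage of dissolved substrate. It can speed up the side reactions too, while the intended one probably remains limited by supply.

If your octapeptide stays largely solid in DMF, the hotter run may consume bromide without giving much butylated product. You would lose precursor to debromination, and could mistake its disappearance for progress.

I'd take the second schedule. Among hydrophobic bromotryptophan pentapeptides, poor solubility in DMF accompanies low conversion and heavy bromine loss, and warmth or extra reagents can't be counted on to help. DMSO is tolerated, with DMF-rich mixtures of 3:1 to 3:2 doing better than DMSO alone, on admittedly sparse evidence.

Longer peptides are untested, so treat this as a suspicion to check. Compare dissolution in DMF and in your 3:2 mixture at working concentration, then run a milligram or two in each, degassed, at 40 °C for 24–48 hours. Measure product, bromide and debrominated material separately. If solubility is limiting, the mixture should give more product and less debromination, and you can scale it up.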